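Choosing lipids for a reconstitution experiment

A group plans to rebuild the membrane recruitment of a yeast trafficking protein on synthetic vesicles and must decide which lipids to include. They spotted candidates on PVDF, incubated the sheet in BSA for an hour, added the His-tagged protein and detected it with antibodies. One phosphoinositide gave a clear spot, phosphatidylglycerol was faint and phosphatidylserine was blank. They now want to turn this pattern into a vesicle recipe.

Lipid head groups extend less than about 1.5 nm, so they are small beside a blocking protein. BSA that arrives first may cover them. This explanation is unproven, but pre-blocking can weaken some spots and erase others, and a recipe based on this sheet could omit a real ligand.

Repeat the overlay before choosing. Spot tenfold lipid dilutions from 10 to 0.01 mg/mL and dry for 30–60 minutes. Mix the protein at 1–5 µg/mL into fresh 3% BSA in PBS with 0.1% Tween 20. Put the dry membrane straight into this mixture and rock for 1.5 hours at room temperature, so that binding and blocking occur together. Wash and detect as before. Include solvent, nonbinding lipid, tag and known positive controls.

Because the evidence covers few lipid–protein pairs, also run a pre-blocked replicate with the same protein incubation time and exposure. Take every lipid that binds specifically in either format into liposome sedimentation, and build the recipe from those that are confirmed.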